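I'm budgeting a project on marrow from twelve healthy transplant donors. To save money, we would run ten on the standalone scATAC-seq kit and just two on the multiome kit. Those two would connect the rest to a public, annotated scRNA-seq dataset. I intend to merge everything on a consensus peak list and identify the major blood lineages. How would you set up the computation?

I would keep your two multiome donors as the bridge and change the features to gene activity. For bridged transfer in healthy human marrow, peaks give more broad lineage errors than accessibility pooled by gene, in Seurat and in partial least squares alike. I'd expect that to carry over, although it isn't established for queries made with the standalone kit.

Take one gene annotation and count fragments over each gene body for all twelve donors, adding the commonly used 2 kb upstream. Normalize them all the same way. In Seurat, derive the ATAC reduction from the two bridge donors' gene scores, project the other ten into it, and bring across the public labels.

If you process the multiome donors as separate batches, you also get a cheap check. Label both from RNA with the reference's names. Predict one from ATAC alone through the other, once per input, holding cells and reference fixed, then reverse them. Compare each lineage's error and the average. This won't test the change of kit, but it will test your material. Unless peaks consistently tie or win, label all ten with gene activity.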